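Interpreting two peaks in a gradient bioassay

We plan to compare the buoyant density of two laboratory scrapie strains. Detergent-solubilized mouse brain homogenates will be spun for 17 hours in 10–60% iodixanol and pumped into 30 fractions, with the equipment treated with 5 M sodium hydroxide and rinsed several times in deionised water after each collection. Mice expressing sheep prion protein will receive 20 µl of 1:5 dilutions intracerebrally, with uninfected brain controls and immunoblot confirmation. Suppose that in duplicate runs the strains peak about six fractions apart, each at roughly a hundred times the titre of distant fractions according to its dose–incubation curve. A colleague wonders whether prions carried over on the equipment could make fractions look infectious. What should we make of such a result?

Prions resist routine cleaning and cling to surfaces, so carryover is reasonable to consider. However, 5 M sodium hydroxide is well above the 1–2 M normally used to inactivate them, and repeated rinsing dilutes whatever remains. To create a peak, that residue would have to rival the infectivity of a freshly loaded brain homogenate and emerge at one particular point in the collection. Material shed from tubing would instead tend to appear in the first fractions and tail off, or add a low background throughout. It would not produce hundredfold peaks whose positions follow the strain in duplicate runs. The uninfected controls provide a further check, and trace contamination could at most affect the weakest fractions.

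We should take the peaks as real. After 17 hours the particles should be at or near their equilibrium positions, so a reproducible separation of six fractions means that the strains' infectious particles differ in buoyant density under these solubilization conditions, with the strain peaking nearer the bottom being the denser.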